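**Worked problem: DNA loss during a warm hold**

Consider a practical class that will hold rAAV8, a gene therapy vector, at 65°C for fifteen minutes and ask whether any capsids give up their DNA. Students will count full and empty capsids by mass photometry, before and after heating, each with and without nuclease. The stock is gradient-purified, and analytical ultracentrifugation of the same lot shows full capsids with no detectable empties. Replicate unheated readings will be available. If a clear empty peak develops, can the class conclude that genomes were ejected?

Yes. The ordinary reading holds for this material.

A growing empty fraction misleads when a preparation already contains empty shells. If full capsids then aggregate or disintegrate while those shells survive, the empties take a larger share of the count without any new ones forming. Such mixtures require an internal standard against which each population can be followed.

Here an independent technique establishes that the lot starts without detectable empties. There is no pool of old shells to enrich, so a clear empty peak must come from capsids that once held DNA.

For each reading, count the events in the two main peaks and calculate empty/(empty + full). Take the mean apparent empty fraction of the matching unheated replicates and add three standard deviations to obtain a detection threshold. Present the digested and undigested values side by side, because nuclease reveals additional empty capsids. Broad counts below 2 MDa lie outside both peaks and do not enter the calculation.

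The class should proceed as planned and report values above the threshold as ejection among the capsids counted.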